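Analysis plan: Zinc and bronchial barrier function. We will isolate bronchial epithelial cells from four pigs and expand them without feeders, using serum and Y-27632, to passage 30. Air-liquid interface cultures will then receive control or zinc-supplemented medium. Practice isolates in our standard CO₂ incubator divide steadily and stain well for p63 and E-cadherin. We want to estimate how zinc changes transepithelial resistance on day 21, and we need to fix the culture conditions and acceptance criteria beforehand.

**Expansion atmosphere.** All study cells will be kept at 2% O₂, 5% CO₂ and balance nitrogen, humidified at 37 °C, beginning at isolation. This decision largely determines whether there will be a day 21 barrier to analyze. Passage 30 cells raised in a standard incubator nearly always lift off within about two weeks at the interface, and neither reduced oxygen nor Y-27632 at that stage prevents it. The practice isolates offer no reassurance, since division and markers appear normal under either atmosphere.

**Propagation.** We will use collagen I and 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed morphology is acceptable until passages 10 to 13. Stocks will be frozen every five passages.

**Differentiation.** Inserts will receive 200,000 cells/cm² and have two to four days to reach confluence. They will then be fed differentiation medium basally, at ambient oxygen. Both treatment groups will continue to receive Y-27632, because withdrawal tends to produce holes in late-passage layers.

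**Qualification.** Evidence for these conditions is thin, and the ideal oxygen level is unknown. Each donor will therefore supply passage 30 pilot inserts, followed for at least three weeks with and without inhibitor. Acceptance requires continued attachment and sustained resistance with inhibitor, plus separate positive stains for cilia and mucins. Values above 1,000 Ω·cm² are attainable, although differentiation will be weaker than at early passage. Detachment or a return to baseline by day 14 counts as failure, regardless of initial confluence.

**Estimation.** We will subtract blank ohms from sample ohms and multiply by membrane area. Inserts will be averaged within donor and treatment, and we will report the mean of the four paired differences with its confidence interval. Failed inserts will be tabulated by group. The report will state oxygen levels for both phases, since oxygen history can itself shift readouts.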